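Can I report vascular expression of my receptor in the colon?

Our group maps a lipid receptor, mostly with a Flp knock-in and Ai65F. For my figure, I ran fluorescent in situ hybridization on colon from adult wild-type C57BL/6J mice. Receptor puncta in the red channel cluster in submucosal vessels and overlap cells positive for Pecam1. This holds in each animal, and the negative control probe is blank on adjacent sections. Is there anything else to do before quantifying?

You can go ahead and quantify. Red colonic vessels deserve suspicion when the signal is tdTomato from Ai65F, because that allele can be active without Flp in vessels of the gut, bladder and trachea. Anyone interpreting that cross should examine the same organs in mice with only the reporter before claiming present or past expression. They should also allow for the cross missing most expressing cells in some tissues despite working well in others.

Your sections came from wild-type mice, however. They contain no reporter, so neither issue can affect your figure. You are detecting the endogenous transcript, and your blank control probe argues against autofluorescence and nonspecific amplification. Breeding extra Ai65F controls would tell you nothing about these slides.

Outline the cells, set a puncta threshold using the negative control, and apply it unchanged across sections. For each mouse, divide the number of cells positive for both receptor and Pecam1 by all Pecam1-positive cells. Treat mice as your replicates, and report that receptor mRNA is present in endothelial cells of the adult colonic submucosa.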